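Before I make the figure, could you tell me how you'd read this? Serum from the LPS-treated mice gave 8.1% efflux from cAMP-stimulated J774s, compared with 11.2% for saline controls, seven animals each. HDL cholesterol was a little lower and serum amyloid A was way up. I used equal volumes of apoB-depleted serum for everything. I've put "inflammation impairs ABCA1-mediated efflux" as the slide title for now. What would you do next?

I'd read it as about 28% lower serum efflux capacity after LPS, assuming the animal-level statistics hold up. It doesn't yet implicate ABCA1, because cAMP-stimulated J774s export cholesterol to normal mouse serum mostly by other routes. In a four-hour assay, ABCA1 probably supplies only a point or so of your controls' 11.2%, so even losing all of it is unlikely to explain a 3.1-point drop. For now, title it "LPS treatment reduces serum cholesterol efflux capacity" and plot each mouse, with the difference and its 95% confidence interval.

1. That share is uncertain until you measure it, so run the same sera with and without cAMP on the same plates, at least in triplicate, including apoA-I and no-acceptor controls. I'd expect most of the gap to persist without cAMP, pointing to other pathways. A smaller cAMP increment in the LPS group would support an ABCA1 contribution, ideally confirmed by knockdown, though seven mice each may not resolve it.
2. Measure apoA-I and plot efflux against it and HDL cholesterol. Equal serum volumes are the right primary comparison, but can't distinguish less HDL from poorer HDL. For that, compare isolated HDL at matched protein, around 25 to 50 µg/mL, remembering that isolation loses lipid-poor apoA-I.
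3. If the difference holds, spike control serum with LPS and check cell viability and efflux. Direct effects of carryover are less likely over a short incubation, but a reviewer may ask.

I wouldn't attribute the drop to serum amyloid A yet. It remodels HDL, but can itself accept cholesterol through ABCA1, so you could find that component preserved even though total efflux falls.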